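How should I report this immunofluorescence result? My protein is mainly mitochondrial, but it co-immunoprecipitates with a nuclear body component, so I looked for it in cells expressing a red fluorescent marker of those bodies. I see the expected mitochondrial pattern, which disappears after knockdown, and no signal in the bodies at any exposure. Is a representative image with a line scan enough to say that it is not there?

Not yet, because the line scan would look the same if the protein were present and your antibody could not detect it inside the bodies. Your knockdown validates the mitochondrial signal only. Staining the red marker with an anti-tag antibody is tempting, but that checks penetration and can succeed while your protein's epitopes are masked.

What you need is a body that you can see contains your protein, stained with the very antibody you are relying on.

Start by building a GFP fusion that keeps the region your antibody recognises. Leave out the mitochondrial targeting sequence, or the construct may never reach the nucleus. Transfect it by itself and together with the red marker. Process these cells beside your experimental samples and normal controls, with identical fixation, permeabilisation and primary antibody, and use a far-red secondary for everything.

At the microscope, include low expressers and set the endogenous exposure independently, since overexpression can dwarf that signal. Make sure the antibody labels diffuse or cytoplasmic fusion in the same cells, which shows that it recognises the construct. Then select bodies by their GFP, subtract background, and divide body intensity by adjacent nucleoplasmic intensity in both green and far-red.

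There are three possible outcomes.

- The antibody tracks GFP in the marked bodies. You can then report "no detectable enrichment" of endogenous protein.
- GFP is concentrated there but far-red is flat. Report recruitment as undetermined. Other fixatives, detergents or antibodies may help, provided you repeat this control, or you could tag the endogenous gene. These remedies are untested for this problem.
- The fusion stays out of those bodies. Your antibody then remains unvalidated at that site.

Do not treat recruitment of the engineered protein as proof of native recruitment or binding. Also, nobody knows how common this failure is or what causes it, as the support is a qualitative observation with a single antibody and cell line.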